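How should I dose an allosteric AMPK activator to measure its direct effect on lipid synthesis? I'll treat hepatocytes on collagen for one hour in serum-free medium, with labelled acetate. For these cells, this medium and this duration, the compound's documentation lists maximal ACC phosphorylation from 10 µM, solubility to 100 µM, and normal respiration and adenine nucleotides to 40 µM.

Most people would first worry about serum soaking up the drug, but your medium has none. A subtler issue is that a saturating dose can injure a preparation, with the injury passing for specific inhibition. Freshly dissected plant embryos, for instance, can die on a hormone synthesis inhibitor, for reasons unknown, and so appear developmentally blocked.

With AMPK activators, that confusion arises when mitochondria are impaired and rising AMP activates the kinase indirectly. MK-8722 impairs respiration at 10 µM, so its users stay near 1 µM and watch phospho-Thr172. But the ceiling belongs to the compound. Yours leaves respiration and nucleotides normal at four times its fully effective dose, under your exact conditions. Use the customary 10 µM, which is also your lowest dose giving full substrate phosphorylation, alongside matched vehicle.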